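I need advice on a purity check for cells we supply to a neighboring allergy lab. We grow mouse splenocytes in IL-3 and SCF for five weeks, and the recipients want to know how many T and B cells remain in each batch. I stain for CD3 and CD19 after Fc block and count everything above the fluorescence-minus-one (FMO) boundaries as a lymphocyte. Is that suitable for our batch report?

Antibody signal comes from both antigen recognition and nonspecific sticking. Five weeks in IL-3 favors mast cells, whose stickiness produces dim staining that FMOs cannot reproduce, so you could report lymphocytes that aren't there.

For each marker, run the otherwise complete panel with a substitute control matched in isotype, fluorochrome and concentration. Preincubate all tubes with Fc block plus heparin, titrated to lower background without dimming fresh spleen lymphocytes. Count only cells above the isotype's dim population. This approach draws on qualitative evidence from marrow cultures, so confirm that your dim cells carry FcεRIα and lose signal with heparin.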